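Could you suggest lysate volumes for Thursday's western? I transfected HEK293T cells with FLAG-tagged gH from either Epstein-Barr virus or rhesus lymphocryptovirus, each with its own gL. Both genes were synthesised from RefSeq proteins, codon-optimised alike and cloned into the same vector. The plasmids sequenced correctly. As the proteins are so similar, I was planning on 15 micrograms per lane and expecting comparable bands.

Predicting equal bands would overlook a probable assembly error in RefSeq rhesus gH. Near residue 614, it preserves the reading frame but removes a cysteine and severely impairs expression. Expect a much weaker rhesus band. Your plasmid sequencing only confirms faithful copying.

Before choosing volumes, compare each reference, residue by residue, with an independently sequenced genome and several homologues. Rebuild rhesus gH from the same strain's long-read sequence, since extra lysate cannot repair it. No fold change is established, so blot dilutions of both versions beside EBV gH, starting from equal total protein.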